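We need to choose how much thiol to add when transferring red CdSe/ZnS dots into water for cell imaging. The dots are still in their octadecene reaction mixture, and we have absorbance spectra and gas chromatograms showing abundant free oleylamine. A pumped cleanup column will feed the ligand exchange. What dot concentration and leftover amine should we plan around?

Both quantities depend on capture, so derive that first. Precipitates alone do not cling to beads, which makes ethanol loading lose dots. Oil does cling to nonporous, octadecyl-silanized glass, provided it remains a separate phase. Therefore, load onto those beads with methanol, immobilizing the dots in oil.

Let VE be the volume clearing 99.5% of injected dye. Extract with about 2 VE of methanol, then just 0.5 VE of the stronger extractant, ethanol. Release with hexane.

Performance across formulations is unestablished, so base the thiol dose on this eluate's own absorbance and chromatogram.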